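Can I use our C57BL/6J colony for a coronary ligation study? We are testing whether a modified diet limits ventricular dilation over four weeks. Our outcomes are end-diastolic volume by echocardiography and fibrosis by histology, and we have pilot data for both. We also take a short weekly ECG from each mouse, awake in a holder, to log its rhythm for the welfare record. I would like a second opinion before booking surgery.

Yes, use your colony. The time to worry about C57BL/6 is when you want those restrained ECGs to show a loss of heart rate variability. In a holder, this strain's SDRR and RMSSD are often so low that an infarct hardly reduces them. For that question, you would consider C57BL/6 × 129 F1 mice, which have three to four times the starting variability and can drop by around 60–80%, at the cost of losing about half after infarction. Labs disagree on this, so check baselines in your own holders if you ever add that endpoint.

Your ECGs only serve the welfare record, however. Chamber volume and fibrosis do not need a wide spread of RR intervals to be measurable, and changing background would make your pilot data less useful.

Calculate group sizes from your pilot's variation in end-diastolic volume, and add animals to cover your surgeon's usual losses. Randomise the diets, include shams, and have the images and sections scored blind. Then compare the diet groups at four weeks as planned.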